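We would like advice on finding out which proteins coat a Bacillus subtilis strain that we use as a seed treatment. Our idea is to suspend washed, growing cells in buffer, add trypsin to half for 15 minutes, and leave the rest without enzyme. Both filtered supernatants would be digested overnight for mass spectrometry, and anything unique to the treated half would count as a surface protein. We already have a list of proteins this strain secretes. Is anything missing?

Before removing any background, look up your known secreted proteins in both samples. Subtraction assumes that they contribute equally to each. In live Salmonella enterica, that fails: secreted proteins such as the flagellar regulator FlgM appear after brief trypsin treatment but go undetected in the enzyme-free control, even once it is digested. This isn't established for Bacillus, but if it holds, your coat list would include proteins with no demonstrated place on the surface.

Take both halves from one washed culture and process them identically, watching ribosomal proteins and elongation factor Tu for signs of lysis. Where a secreted protein is similar in both samples, subtract as usual. If your markers are missing from both, confirm secretion under your growth conditions before reading anything into that. If they appear only with trypsin, stop using subtraction to assign location and report them as showing protease-dependent recovery.

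Test the surface candidates you care about by another method, such as antibody staining of intact cells.

"Do we know what makes Salmonella do that?"

The cause is unsettled. Trypsin might damage flagella and prompt export, it might release protein already stuck to cells, or intact protein might be lost from the control during handling. Your two lists cannot separate these possibilities, so reserve "surface" for candidates that pass the independent test.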